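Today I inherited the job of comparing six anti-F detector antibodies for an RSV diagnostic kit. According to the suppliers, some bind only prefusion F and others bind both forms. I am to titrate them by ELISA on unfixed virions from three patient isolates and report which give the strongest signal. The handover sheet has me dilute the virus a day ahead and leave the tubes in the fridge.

If I rush this, my ranking could penalize the prefusion-specific detectors for damage done in the tubes. Cold is harder than 20 °C on many patient isolates, and a day in the fridge can strip away much of their prefusion signal. Total F stays put, so the other detectors would look fine.

I will therefore dilute just before use, coat at 20 °C and go straight on. I will try PBS for one to two hours, knowing that this recipe is unproven. I cannot assume an ice bucket is harmless either.

Each isolate needs its own check, since sensitivity varies and the conformational evidence extends to only one isolate in suspension. I will split each between 4 °C and 20 °C and sample initially, at my working time, and after 12 and 24 hours. Triplicate AM22 wells will give prefusion signal P, and triplicate palivizumab wells will give total signal T, both minus background. Dividing P/(P + T) by its initial value tells me relative retention. I will use whichever condition preserves most with workable T, and repeat both controls on every titration plate.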